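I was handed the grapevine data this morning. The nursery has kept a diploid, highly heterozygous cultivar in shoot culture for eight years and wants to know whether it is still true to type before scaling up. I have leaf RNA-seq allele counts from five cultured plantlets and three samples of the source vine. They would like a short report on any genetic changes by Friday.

My usual move would be to keep changes found in all five plantlets, but that could pass a badly altered stock. These shoots may have been on separate lineages for years. One intact plantlet would veto a deletion in the other four, and pooling would put the lost allele back.

So I need five separate comparisons. I'll take sites heterozygous in every source sample, with depth above 10 and over five reads per allele, then plot each plantlet's fractions along the chromosomes wherever coverage allows. My evidence will be adjacent genes losing alleles together, beyond what the source samples show among themselves.

What if a leaf is a mixture? In a diploid with a proportion f of deleted cells, I expect roughly (1−f)/(2−f), so partial dips stay in. I'll demand unanimity only for point markers.

Friday's report can only name candidates, since allele-specific expression could fool me. I'll request genomic sequencing at two sites per region in dozens of plantlets, sampling roots, stems and leaves against the source vine, plus digital PCR for copy number.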